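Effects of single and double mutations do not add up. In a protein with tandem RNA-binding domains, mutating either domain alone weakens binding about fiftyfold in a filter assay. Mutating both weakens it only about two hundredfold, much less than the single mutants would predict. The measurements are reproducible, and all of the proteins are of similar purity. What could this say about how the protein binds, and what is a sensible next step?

Most likely the double mutant has reached a floor set by residual binding or by the assay, although the domains could also be coupled. Independent effects would multiply to 2,500-fold, so you are about twelvefold short, or 1.5 kcal/mol. Simply tethering two independent domains would not explain that.

- Another weak contact may take over. A basic linker, tail or the mutated surfaces can still bind the backbone once specific recognition is gone. If so, the double mutant should bind scrambled RNA about as well as the target, and extra salt or tRNA should widen the gap from wild type.
- The filter may set the limit. At high protein concentrations, RNA can be trapped nonspecifically, and even 0.5% wild-type carryover from a shared column would mimic a two hundredfold loss. A solution assay addresses the first problem, and fresh resin the second.
- The domains may work as a unit. If they pack together on the RNA, or one arranges the RNA for the other, either mutation destroys that shared benefit and the second costs less. The shortfall should then persist across assays, with some sequence preference likely remaining.

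I would first titrate all four proteins against target and scrambled RNA by fluorescence anisotropy, at about 100 and 250 mM salt. Keep the probe below the tightest Kd and take the weak proteins to 10 to 20 µM if they stay soluble. Also check that your existing double mutant curves reach a plateau, and that the wild-type Kd holds with less RNA and longer incubation.

If the double mutant has lost specificity, treat two hundredfold as a lower bound on the loss of specific binding, and trim basic segments to find the remaining contact. If the shortfall survives, compare the complexes by gel filtration at a few protein concentrations, since a mutant may bind as a multimer and multiplying fold changes assumes matching stoichiometry. If they match, measure the isolated domains, then vary the linker length or the spacing between RNA sites. I would want that evidence before calling it cooperativity.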